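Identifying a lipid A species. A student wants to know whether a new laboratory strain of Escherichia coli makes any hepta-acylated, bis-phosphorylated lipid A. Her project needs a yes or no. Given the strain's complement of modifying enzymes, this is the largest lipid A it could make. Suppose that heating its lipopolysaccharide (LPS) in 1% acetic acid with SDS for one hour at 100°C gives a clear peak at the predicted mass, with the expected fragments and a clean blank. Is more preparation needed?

Standard hydrolysis can release lipid A from several members of a species while leaving the LPS of another uncleaved, as happens in Burkholderia pseudomallei. An unfamiliar strain therefore normally deserves a silver-stained gel of treated and untreated LPS before the main sample is committed, followed by stronger acid and detergent if the intact material persists. Incomplete release matters when there is too little signal, when an absent peak is to be interpreted, or when the extract must represent the whole sample.

This student, however, is asking only about presence. The mass and fragments identify the molecule, and the blank argues against carryover. Any LPS that remained intact would take nothing away from that evidence. Nor can the peak be explained as a breakdown product. Acid can strip phosphate, aminoarabinose or acyl chains, but this strain has no larger lipid A from which such losses would produce her species.

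Stronger treatment would use more material and risk degrading the molecule she wants to see. She should keep the standard preparation and report the species as present.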